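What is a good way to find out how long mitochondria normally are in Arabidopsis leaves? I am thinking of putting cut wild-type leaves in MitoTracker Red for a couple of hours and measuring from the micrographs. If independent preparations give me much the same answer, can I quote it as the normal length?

No. Leaves treated that way give longer mitochondria than unstained leaves with a fluorescent reporter. Repeating the preparation repeats the inflation, so you can get the same wrong answer every time.

Use a line expressing a mitochondrial reporter, for example SHMT-roGFP2. Leave out the stain and the soak, and get each leaf mounted and imaged in under four minutes. You will have to cross or transform the marker into any other line you compare.

Simply diluting the dye is no guarantee, since it is still an open question whether the dye or the time under liquid is to blame. If you must stain, compare matched reporter leaves that are fresh, stained, or given the same soak without dye. Score them blind, in the dye channel for stained samples and the reporter channel for the rest. Trust the protocol only if stained and fresh values are close enough to exclude a meaningful difference.

The dye remains useful for locating mitochondria, or for spotting strong high light elongation between identically stained groups. For the number you want to quote, use fresh reporter leaves.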